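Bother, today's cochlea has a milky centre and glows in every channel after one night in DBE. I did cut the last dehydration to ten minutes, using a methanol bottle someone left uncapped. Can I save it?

Yes, very likely. The milky centre is almost certainly leftover water from the short step in damp methanol. Water doesn't mix with DBE, and the resulting scatter shows up in every channel. Leaving it longer in DBE won't help much, so take it back a few steps:

- Wash out the DBE in freshly opened, anhydrous methanol, twice for an hour, using several millilitres. Invert occasionally, but avoid rocking, which can rupture the organ of Corti.
- Give it two more one-hour changes, then leave it overnight in a tightly capped tube.
- If your protocol includes dichloromethane, do three hours in two parts DCM to one part methanol, then two 15-minute washes in pure DCM, in the hood.
- Move it straight into fresh DBE without letting it dry, fill the tube to the top, and leave it overnight in the dark. Image within a week, as longer storage can add far-red background in the stria.

Don't reuse the old DBE, which is now wet too. Alexa-type antibody labels generally survive all this, though check the signal before pooling this ear with others for intensity measurements.

If the bone stays chalky, suspect incomplete decalcification. Go back through methanol and a graded series to PBS, give it two or three more days in 10% EDTA, then wash and clear again. If it turns transparent but still glows, that is autofluorescence, and far-red will be your best channel.

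Next time, keep a small bottle of methanol over 3 Å molecular sieves just for the final changes.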